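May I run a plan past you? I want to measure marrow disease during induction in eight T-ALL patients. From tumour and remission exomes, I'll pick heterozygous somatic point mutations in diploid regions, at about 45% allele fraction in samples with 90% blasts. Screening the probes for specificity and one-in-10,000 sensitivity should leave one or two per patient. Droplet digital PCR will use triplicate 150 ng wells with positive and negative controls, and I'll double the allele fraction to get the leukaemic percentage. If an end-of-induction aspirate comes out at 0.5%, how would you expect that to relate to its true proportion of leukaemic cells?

Let's start with the counts. Our 450 ng represents roughly 68,000 diploid cells. If 0.5% is the doubled figure, we have an allele fraction of 0.25% and about 340 mutant copies loaded. Even reading only half gives roughly 8% relative counting error, well clear of the detection limit.

Now suppose the answer were wrong despite clean controls. Working backwards, we first ask whether the mutation still represents the leukaemia. It could mark a subclone, or an ancestral clone that also makes normal blood. But 45% in a sample with 90% blasts is just what we expect for one copy in every blast, and the remission exome screens out a substantial ancestral clone. A small one could escape that screen, particularly in older patients, but this would be an exception. Takeover by cells that have lost the marker is also unlikely within a few weeks. Agreement between two markers, where available, adds reassurance.

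Further back, we reach the needle. Blood drawn into the aspirate can lower the result without troubling any PCR control. To halve it, though, at least half the nucleated cells must come from blood, and more in T-ALL, where blood and marrow disease levels are often similar. A small first pull makes that unlikely.

We should therefore expect the result to track the true proportion closely: about one leukaemic cell per 200 nucleated cells, or roughly 0.4 to 0.6% allowing for counting error. If 0.5% were the raw allele fraction, we would report about 1%.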